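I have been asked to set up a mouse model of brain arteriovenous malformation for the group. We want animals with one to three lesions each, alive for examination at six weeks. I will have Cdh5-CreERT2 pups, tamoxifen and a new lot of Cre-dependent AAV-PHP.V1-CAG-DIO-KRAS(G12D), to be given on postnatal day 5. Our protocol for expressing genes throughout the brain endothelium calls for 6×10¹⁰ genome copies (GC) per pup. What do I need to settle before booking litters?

The dose comes first, and I should work back from the lesion count. Our protocol is built for coverage, and that much KRAS vector kills pups by P20. My instinct would be to drop to 1×10⁹ GC, but even that gives dozens of lesions and shortens survival. About two lesions and survival to adulthood take only 3×10⁷ GC, perhaps because newborn brain endothelium responds unusually strongly to mutant KRAS.

So I will inject retro-orbitally under anaesthesia at P5 and give 100 µg tamoxifen in corn oil subcutaneously. Controls will get empty vector and tamoxifen, which produce no lesions.

Our lot could run stronger or weaker than its label suggests, so I need a small pilot. I will record deaths and count lesions at P42, searching each entire brain, since I have no control over where they form. I want most mice alive with one to three. Too many lesions means going down about threefold, and too few means going up by the same factor.

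I am booking two pilot litters at 3×10⁷ GC per pup.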